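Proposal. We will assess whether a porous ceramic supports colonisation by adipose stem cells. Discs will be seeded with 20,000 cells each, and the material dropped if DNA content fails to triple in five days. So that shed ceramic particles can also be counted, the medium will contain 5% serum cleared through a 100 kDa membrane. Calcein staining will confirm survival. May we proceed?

Review. A purification introduced for one measurement is altering the input to another. Anything that screens out background by size is liable to take functional components with it, and the resulting shortfall gets charged to whatever is under test.

The membrane that quiets your particle counts also leaves only about an eighth of the serum protein, with reduced growth factor activity. Cells could stain brightly with calcein and still miss your threshold on a perfectly good ceramic, which you would then abandon.

Please revise the serum first. At 100 kDa, ultrafiltration can restrict stem cell proliferation, and raising the dose to 10% may not cure it. PEG precipitation lowers particles about as far while keeping around half the protein. Use 25 mL of 50% PEG 6000 per 100 mL of serum, followed by a night at 4°C and 30 minutes at 1,500 × g. The sterile-filtered supernatant, at 5%, can sustain these cells for five days, although independent confirmation is lacking. Verify growth on plain plastic against untreated serum before applying your threshold to any disc.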